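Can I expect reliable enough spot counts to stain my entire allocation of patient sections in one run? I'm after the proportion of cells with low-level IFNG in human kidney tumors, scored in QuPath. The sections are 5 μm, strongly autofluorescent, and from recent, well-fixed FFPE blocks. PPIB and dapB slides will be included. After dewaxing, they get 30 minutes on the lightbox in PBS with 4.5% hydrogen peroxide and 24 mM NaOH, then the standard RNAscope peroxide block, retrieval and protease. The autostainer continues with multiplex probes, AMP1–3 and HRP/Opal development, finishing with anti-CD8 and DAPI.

Your lightbox step uses the kind of alkaline peroxide bleach that works well for multiplex antibody staining. Protein epitopes often tolerate it, but RNA is chemically much less forgiving. Alkali promotes cleavage of its backbone, and concentrated peroxide under strong light adds oxidative damage. Here the transcripts get 30 minutes of both before any probe binds. The standard RNAscope peroxide block offers little reassurance, since it is shorter and does not involve added NaOH.

Recent, well-fixed blocks make poor starting RNA unlikely, and 5 μm is an appropriate thickness, but neither prevents damage on the slide. Crosslinking may give some protection, and RNAscope tolerates moderate fragmentation, so I cannot say how much signal you would lose. Your endpoint is especially exposed, though. A cell with twenty PPIB spots can lose half and remain clearly positive, whereas a cell with one or two IFNG spots can become negative. PPIB could therefore pass, with clean dapB and convincing CD8, while your proportion is biased downward. Even an obvious control failure would arrive after every section had been used.

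Simply omitting the bleach leaves the autofluorescence, which QuPath could count as spots. That is more manageable, because Opal amplification is bright and kidney background is generally weaker at longer wavelengths, while destroyed RNA cannot be recovered.

I would not commit the allocation to this protocol. Drop the alkaline bleach and put IFNG in a far-red channel such as Opal 690. Then try that version on a few spare sections of comparable tumor containing lymphocytes, with IFNG, PPIB and dapB scored using your intended QuPath settings. If PPIB is strong and single spots stand clear of the dapB background, stain everything that way. If background still obscures them, hold the patient sections until a quencher applied after development gives clean separation on the spares.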